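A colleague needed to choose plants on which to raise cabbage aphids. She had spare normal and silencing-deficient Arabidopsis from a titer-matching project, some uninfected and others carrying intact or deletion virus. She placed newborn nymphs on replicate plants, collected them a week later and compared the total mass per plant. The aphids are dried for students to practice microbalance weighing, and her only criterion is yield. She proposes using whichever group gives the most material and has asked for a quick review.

Her comparison is sound. A background that evens out virus levels causes trouble when poor growth is used to infer what a viral gene does in normal infection, because equally small aphids may have been deterred on one plant and poisoned on another. She is choosing by yield alone, and a milligram lost costs her the same either way. Monitoring ingestion or testing recovery on healthy plants would not alter her choice. She should rank the groups by mean harvested mass, check the uncertainty across plants and take the most convenient of the best performers.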